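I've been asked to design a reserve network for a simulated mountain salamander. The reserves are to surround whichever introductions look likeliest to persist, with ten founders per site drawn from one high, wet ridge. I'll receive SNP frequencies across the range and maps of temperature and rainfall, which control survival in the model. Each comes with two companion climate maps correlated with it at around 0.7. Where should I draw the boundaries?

I should fit each climate variable separately, then merge the coefficients into one genomic offset. My boundaries depend on the site ranking, and a single model of all six maps would weaken it. In complex simulated terrain, jointly fitting drivers and their correlates sometimes predicts establishment less well than just measuring environmental distance.

So I need the SNPs with minor allele frequency over 1%, a factor number from a genetic principal component analysis, and six latent factor mixed models. I'll place their coefficients side by side in B, one row for each of my L SNPs. For every site, I'll subtract the ridge's environment to get d, keeping the scaling used in fitting, and calculate dᵀBᵀBd/L. Smaller means better prospects.

Does my job qualify? I have the true drivers, equally many proxies for each, and small releases from one source. With real salamanders, or without temperature and rainfall, I couldn't count on an improvement. As it stands, I'll use the separate fits and draw the reserves around the lowest-scoring sites.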